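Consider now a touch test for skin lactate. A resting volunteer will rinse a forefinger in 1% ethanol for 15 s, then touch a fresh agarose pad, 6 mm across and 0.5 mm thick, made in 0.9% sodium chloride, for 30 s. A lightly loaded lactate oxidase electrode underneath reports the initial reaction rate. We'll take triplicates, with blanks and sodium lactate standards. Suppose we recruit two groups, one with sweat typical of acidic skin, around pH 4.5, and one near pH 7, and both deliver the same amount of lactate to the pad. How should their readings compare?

Equal lactate should give equal readings only if the enzyme works equally fast in both pads. With light loading and an initial-rate measurement, the signal follows enzyme activity closely, so I need to know what sets the pH. Sodium chloride and agarose provide essentially no buffering.

Could dilution alone protect the reading? The pad holds about 14 µL. If I assume roughly 50 nL of sweat containing 20 mM lactate, I get about 70 µM in the pad. At pH 4.5, nearly a fifth of that arrives as lactic acid, and its dissociation on dilution brings the pad to around pH 5. Air-exposed saline starts near pH 5.5 to 6, and neutral sweat would leave it there or raise it somewhat through its bicarbonate. I therefore estimate a gap of roughly one pH unit, even after several hundredfold dilution.

That gap falls in a sensitive region. Common lactate oxidases work best near neutrality and lose considerable activity towards pH 5. For the gap to be harmless, I would need an unusually flat pH profile, appreciable buffer left in the electrode coating, or enough excess enzyme to make diffusion limiting. Light loading works against the last, and I cannot count on the others.

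The rinse removes surface residue but does not neutralise fresh sweat. Blanks and sodium lactate standards lack its acid load, so they could look fine, and triplicates could agree while sharing the same bias.

I expect the acidic group to read lower despite delivering the same lactate, with the size of the difference depending on the enzyme and sweat volume. I would cast the pads in about 10 to 20 mM phosphate-buffered saline near pH 7.4, calibrate in the same medium, and confirm that equal lactate doses in artificial sweat at pH 4.5 and 7 then read alike.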